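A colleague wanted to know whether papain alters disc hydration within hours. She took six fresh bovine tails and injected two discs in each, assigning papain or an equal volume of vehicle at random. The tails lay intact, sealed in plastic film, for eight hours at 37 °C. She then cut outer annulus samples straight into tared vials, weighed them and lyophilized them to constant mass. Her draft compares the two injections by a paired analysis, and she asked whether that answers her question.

A hasty verdict would fault her for using swollen controls, and it would be mistaken. That concern belongs to discs that are dissected free and allowed to swell in medium. There the control outer annulus can climb above its native water content, so papain-treated tissue seems dehydrated even when it has hardly changed. Day 0 discs from the same animals are then needed to show which group moved. Reports of that swelling are inconsistent, and she should check for it with a fresh-versus-vehicle pilot if she ever moves to organ culture.

Her discs remained within intact, wrapped tails and went directly into vials. They had no medium to absorb, and both groups received the same injected volume. The vehicle discs are therefore the right reference for the effect she wants to measure.

The analysis can proceed as drafted. She should calculate percent water as 100 × (wet − dry)/wet, subtract vehicle from papain within each tail, and give the mean difference with its 95% confidence interval. Her conclusion will apply to this eight-hour exposure.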